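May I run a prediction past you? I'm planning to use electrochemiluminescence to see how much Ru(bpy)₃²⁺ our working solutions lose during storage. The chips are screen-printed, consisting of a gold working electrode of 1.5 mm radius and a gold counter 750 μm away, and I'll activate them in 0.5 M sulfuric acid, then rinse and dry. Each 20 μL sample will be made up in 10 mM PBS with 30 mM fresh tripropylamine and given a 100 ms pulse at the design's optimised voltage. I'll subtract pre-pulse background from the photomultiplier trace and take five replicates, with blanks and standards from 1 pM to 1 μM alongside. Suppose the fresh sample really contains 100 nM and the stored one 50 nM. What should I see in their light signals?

Let's start with the electrodes. Without a reference, our working potential depends on how the counter polarises. However, tripropylamine outnumbers ruthenium 300,000-fold, so the electrolyte and coreactant set that balance, and halving the ruthenium barely shifts it. Acid activation, gold oxidation and chloride all affect the surface, but with matched preparation and a short, optimised pulse, they should affect samples and standards alike.

Next, tripropylamine is also a base, and 30 mM can overwhelm 10 mM phosphate and dissolve incompletely unless neutralised. That affects brightness, but one clear, pH-adjusted mixture used throughout preserves our comparison.

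Finally, tripropylamine gives a little light of its own during the pulse, which pre-pulse subtraction cannot remove. Our blanks capture it, and it should matter mainly near the picomolar end, well below these samples.

So we should see similarly shaped flashes, with the stored sample giving about half the blank-corrected peak or integrated light of the fresh one. Ruthenium is limiting and far too dilute for appreciable self-quenching. We should use the measured calibration for the exact signal ratio, and expect to read back about 100 and 50 nM, a 50% loss.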